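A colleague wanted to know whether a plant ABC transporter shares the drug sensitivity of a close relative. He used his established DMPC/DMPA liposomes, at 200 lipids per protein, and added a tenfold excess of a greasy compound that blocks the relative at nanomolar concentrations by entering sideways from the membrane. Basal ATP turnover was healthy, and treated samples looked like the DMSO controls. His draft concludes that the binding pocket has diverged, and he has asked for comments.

Most people would first repeat the assay with fresh compound at 50 or 100 equivalents. That could give another flat result even if the pocket is intact. An inhibitor arriving through the bilayer can require hundreds of molecules per protein in DMPC/DMPA when about ten would do in a native-like mixture. Poor penetration is a possible reason. Healthy turnover shows that the lipids support the enzyme, but says little about drug access.

The essential revision is a second reconstitution, still at 200 lipids per protein, in a mixture modeled on the plant membrane concerned. POPE/POPG (4:1) serves this purpose for E. coli proteins, but he should match his own source. He should titrate both preparations from equimolar to at least a 300-fold excess, preincubate every sample for an hour at room temperature, and divide each rate by the DMSO control for those lipids.

Beside each dose he should list the maximum membrane mole fraction, R/(R + L), where R is inhibitor and L is lipid per protein. His original dose gives about 5%, while the top dose gives 60%. Inhibition seen only there might come from aggregation or membrane damage, which makes changing lipids the better remedy.

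If the curves separate, he can probe penetration using protein-free vesicles in heavy water with one drug per five lipids. In proton magic-angle-spinning NOESY spectra at mixing times of 50 to 400 ms, weaker drug–acyl-chain cross peaks would support poorer entry, though mobility also affects them.

He should continue in whichever mixture permits low-dose inhibition and retains basal activity. Any structural follow-up needs that verified dose, a fingerprint check and a new inhibitor-free spectrum.

The evidence for this lipid effect is slender, and its size may differ for a plant protein. Until he has both curves, however, the claim of a diverged pocket is premature.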